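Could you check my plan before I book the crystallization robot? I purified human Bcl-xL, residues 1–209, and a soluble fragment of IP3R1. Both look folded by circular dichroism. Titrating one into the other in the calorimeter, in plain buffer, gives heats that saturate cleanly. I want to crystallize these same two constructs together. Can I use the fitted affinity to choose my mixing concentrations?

Such heats arise as two dissolved proteins bind, and they fade as the sites fill. Your Bcl-xL lacks its C-terminal anchor, which would matter if you were testing channel inhibition in a membrane. There, a folded truncation can be inactive, so you would start with verified full-length protein. Your measurement and your crystals involve the same soluble pair with no membrane, so go ahead. Subtract the dilution heats, fit the affinity and stoichiometry, and mix well above the dissociation constant. Report the affinity as belonging to these constructs.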